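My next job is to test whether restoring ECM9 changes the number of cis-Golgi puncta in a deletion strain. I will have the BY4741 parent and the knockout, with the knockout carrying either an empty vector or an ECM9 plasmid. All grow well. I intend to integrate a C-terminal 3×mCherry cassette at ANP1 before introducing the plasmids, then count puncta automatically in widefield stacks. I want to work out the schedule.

A bulky tag on endogenous Anp1 in an ecm9Δ cell is the detail that governs my schedule. That strain is hard to obtain, even though the knockout grows well and the parent accepts the fusion. Mnn9 has the same trouble, with less evidence behind it. All of this rests on failed construction, so I cannot tell whether the cause is genetic or technical.

I will begin by tagging ANP1 and SEC7 in parent and knockout on the same day. Sec7 takes this tag in the knockout, so failure there too would send me back to my transformation protocol. If only ANP1 in the knockout fails, I will try a different marker or tag. I won't write down "lethal" without tetrads. Nor can I just count Sec7, which labels the late Golgi.

Yol107w-3×EGFP can be made in the knockout, so it is somewhere to start. Its established use is Golgi purification, and I would have to check that it marks cis cisternae by colocalizing it with Anp1 in the parent.

Then I need to know whether the deletion affects whichever marker I choose. Most Golgi glycosyltransferases, untagged Anp1 included, are reduced in Golgi purified from the knockout, although only one purification approach supports this. If my marker dims and the plasmid brightens it again, the software could report a convincing rescue with no change in cisternae. I will compare total and punctate fluorescence across all three strains at fixed settings, and distrust counts from a dimmer or more diffuse signal.

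Any difference will also need a second cis marker that is not a glycosyltransferase, since those enzymes can fall together. Agreement would be support rather than proof, because an unrelated protein might also depend on Golgi recycling.

I will schedule the marker checks first and start the rescue experiment once a marker passes.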